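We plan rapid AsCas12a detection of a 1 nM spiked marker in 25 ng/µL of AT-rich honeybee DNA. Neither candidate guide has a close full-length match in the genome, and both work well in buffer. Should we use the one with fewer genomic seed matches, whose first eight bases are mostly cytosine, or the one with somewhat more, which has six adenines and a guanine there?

False positives are unlikely, given the lack of close full-length matches.

What concerns me is that many occupants will share a fixed capacity, leaving less for the one you want. Enzymes anchored together on yeast fat droplets can likewise underperform, probably through competition for surface. Here genomic decoys occupy Cas12a, and the time lost depends on each visit's length as well as the count. Counting alone could give you the slower guide.

I lean towards the second. In random DNA, purine-rich, low-GC seeds tend to be slowed least, and pyrimidine-rich ones, particularly those full of uracil, most. The reasons are unproven, and AT-rich genomes are untested, so the extra decoys could cancel that advantage. Run both in triplicate with and without bee DNA, subtract no-target controls, and choose the shorter time to half plateau in bee DNA.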